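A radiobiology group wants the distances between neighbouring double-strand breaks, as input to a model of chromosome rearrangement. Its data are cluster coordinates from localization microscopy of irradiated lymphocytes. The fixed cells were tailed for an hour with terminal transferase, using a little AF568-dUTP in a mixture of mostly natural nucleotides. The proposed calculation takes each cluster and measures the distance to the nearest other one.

A coordinate exists only if an end acquires dye. In a simple competition model, let D and N be the dye and natural nucleotide concentrations, and s the dye's relative incorporation efficiency. Each addition is fluorescent with probability p = sD/(sD + N).

After n independent additions, a tail is still dark with probability (1 − p)^n. For a bulky dye, s appears to be small, so abundant N makes dark tails likely. Missing points then inflate nearest-neighbour distances, and the rearrangement model receives too few close pairs.

Shrinking the dark fraction requires larger p and enough additions. To raise p, label new samples with 50 µM dye-dUTP against a total of 10 µM dNTPs. To let the slow additions accumulate, allow about 12 hours at 37 °C, in darkness and high humidity.

The algebra gives only the direction, since the mechanism is unproven and the amounts are empirical. Titrate N and time at one radiation dose, and measure distances once background-subtracted counts saturate with low enzyme-free signal. Even saturation does not establish complete detection.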